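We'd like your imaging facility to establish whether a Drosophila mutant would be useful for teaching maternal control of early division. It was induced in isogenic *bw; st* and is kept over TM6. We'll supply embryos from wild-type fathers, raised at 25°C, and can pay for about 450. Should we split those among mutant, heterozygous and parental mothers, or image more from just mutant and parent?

The two-group design makes a single established strain your picture of health. Strains carry deficiencies along with the traits they were picked for, and these can distort a test. The usual dengue mouse lacks interferon receptors, for example, which is possibly why a drug that works in normal cells can fail in it.

For you, abnormal parental embryos could drown out the mutant's defect, and you would reject a good teaching example.

Please send all three groups, 150 eggs each. The *bw; st* stock can hatch as few as half its eggs, with the failures apparently never completing mitosis one. TM6 heterozygotes provide the healthier baseline, while the parent reveals what the background does. Make short collections and fix them about 50 and 90 minutes after laying. We'll stain with DAPI, assign cycles and compare the groups twice, once including and once omitting first-cycle arrests. Use the mutant if omission brings the controls together and leaves it delayed against both.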